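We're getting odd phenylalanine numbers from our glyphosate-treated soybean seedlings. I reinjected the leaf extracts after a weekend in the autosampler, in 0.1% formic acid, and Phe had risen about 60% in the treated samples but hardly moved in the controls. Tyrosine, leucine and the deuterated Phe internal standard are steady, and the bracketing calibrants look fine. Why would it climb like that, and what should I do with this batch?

Something in the treated extracts is probably turning into Phe in the acid, and my best bet is arogenate, which does so without producing Tyr. Glyphosate can raise arogenate despite blocking the pathway upstream of it, though this needs confirming in your seedlings. An acid-labile Phe conjugate is the next candidate. Steady leucine, Tyr and internal standard argue against proteolysis, evaporation or drift.

Check the Phe qualifier ion ratio first to exclude a growing interference, though it won't distinguish arogenate. Then extract spare tissue cold in 2:1 methanol/chloroform and separate the phases with 1% 2-amino-2-methyl-1-propanol at pH 10, since even unbuffered extracts convert arogenate. Split the upper phase, keeping half buffered and bringing half to 0.1 M excess HCl for an hour before neutralising. On HILIC in negative mode, look for a second, later peak in the Phe trace at m/z 164.071, which arogenate forms in the source, and its weaker intact ion at 226.072. Their disappearance as Phe rises supports arogenate. Otherwise, look for another disappearing feature.

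Don't report the reinjected Phe values, and treat the first run as an upper limit, because conversion probably began during preparation. Check those values against injection order. Your Tyr and leucine results are usable.

For free Phe, re-extract both groups cold at pH 10 as above, freeze-dry, redissolve in 80% methanol with 1 mM NaOH and inject promptly. If no tissue remains, acidify aliquots of every extract until Phe plateaus and report the result as Phe plus acid-labile precursors.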